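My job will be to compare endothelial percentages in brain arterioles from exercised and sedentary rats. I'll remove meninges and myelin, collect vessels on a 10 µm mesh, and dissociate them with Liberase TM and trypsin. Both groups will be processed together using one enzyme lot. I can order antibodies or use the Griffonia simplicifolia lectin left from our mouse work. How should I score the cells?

Most people would worry about variable enzyme strength, but the groups share a lot and a session.

My concern is letting one stain name the cells in material where I haven't seen it validated. Markers often turn out to be shared once the setting changes, and the extra cells swell the count. In injured retina, migrating support cells can carry a neuronal marker and get measured as regrowing axons. Here, other wall cells could make a change in muscle look like endothelial growth.

Indeed, in rat arterioles prepared this way, the lectin can mark smooth muscle and miss CD31-positive endothelium, overstating the latter twofold or more. The reason isn't known and other labs get mixed results, so I need to see for myself.

I'll pilot both groups with lectin-FITC, anti-CD31-PE and anti-CD11b in a third colour. My endothelial score will be CD31-positive, CD11b-negative cells over all live single cells. Any separate lectin-only population stays "presumptive smooth muscle" until I've checked it for Acta2 and Myh11 enrichment.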